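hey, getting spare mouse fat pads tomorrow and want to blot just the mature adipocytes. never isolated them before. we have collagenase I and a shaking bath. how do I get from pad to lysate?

Digest, float, wash and lyse, keeping the pads fresh and warm. Mince finely in Krebs-HEPES with 1 mg/mL collagenase I, about 3 mL per gram. Since you're lysing straight away, skip the usual BSA, which can persist through washes and inflate protein readings. Shake at 37°C and 100 rpm for 30 to 45 minutes, stopping when few chunks remain. Free oil means cells are breaking, so watch for it without BSA's protection and shorten the digestion if needed.

Filter through 250 µm mesh and let the adipocytes float for five minutes. Remove the liquid underneath, then wash three or four times in warm, BSA-free buffer. Use plastic tubes and cut tips.

Add an equal volume of RIPA with inhibitors, vortex and ice for 30 minutes. Spin at 14,000 g for 15 minutes at 4°C, collect beneath the fat and spin again before BCA. If the mice are lean, pool two or three.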